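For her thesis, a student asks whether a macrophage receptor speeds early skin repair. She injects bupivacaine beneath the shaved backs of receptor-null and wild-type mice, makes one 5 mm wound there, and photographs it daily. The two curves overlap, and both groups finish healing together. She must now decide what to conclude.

**1. Most people would first test the two curves and, finding no difference, call the receptor dispensable. Why is that premature?**

Bupivacaine at the site can retard closure for days and eliminate the advantage of having the gene. A shared treatment need not affect both genotypes equally. She can report only that the receptor's role is unresolved under this drug.

**2. Would a normal closure day show that the injection was harmless to the comparison?**

It would not, because delayed wounds can catch up. She should divide each area by its starting value to obtain f(t), then add [f(t) + f(t+1)]/2 across the five intervals from day 0 to day 5 for each mouse.

**3. Which experiment would answer her question?**

She should randomise both genotypes concurrently to saline or bupivacaine, giving all mice alternative analgesia agreed with a vet. She then estimates the saline genotype gap minus the drug genotype gap, with a confidence interval. Published findings are mixed, so she must check for masking herself, by seeing whether the drug both slows wild types and reduces the gap.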